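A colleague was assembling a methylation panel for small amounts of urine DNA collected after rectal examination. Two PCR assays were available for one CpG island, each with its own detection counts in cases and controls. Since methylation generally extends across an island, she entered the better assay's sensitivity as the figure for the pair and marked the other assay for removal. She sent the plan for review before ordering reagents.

The plan probably understates what the pair would detect. An island can be methylated throughout in the tumor while only a few pieces of it reach the tube. Fragmentation separates its regions, recovery may be unequal, and bisulfite treatment makes each strand a separate template. The assays therefore often find substantially different patients. A rectal exam does not eliminate these misses, and nested PCR cannot amplify a missing molecule. She should revise the plan as follows.

1. Begin with independence. For assays detecting a and b of N cases, the expected number positive by either is U = a + b − ab/N.

2. Reduce the gain only modestly to reflect shared tumor shedding. Forecast M + k(U − M), with M the larger count and k near 0.7. If each assay detected a quarter of cases, the pair would be forecast to detect about 38%.

3. Apply both formulas to the control counts, since the second assay brings its own false positives.

4. Use short amplicons in different parts of the island, on opposite strands where practical. Run both on every specimen, accept either as positive, retain the stronger methylation signal and count the island once in the panel.

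5. Pilot with patient urine, because cell line DNA lacks its fragmentation. From the combined count C, estimate k = (C − M)/(U − M), and bootstrap patients for an interval.

6. Retain the second assay if its added cases outweigh its added false positives, and recheck the panel threshold against the target specificity.

The evidence for 0.7 is slim, and a particular pair may be nearly redundant or effectively independent. Expect less gain if one assay already finds almost everyone whose tumor is methylated there. Patchy methylation, strand effects and assay error could also cause disagreement. To test sampling as the cause, she can see whether repeating one assay on a fresh aliquot adds as many cases.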